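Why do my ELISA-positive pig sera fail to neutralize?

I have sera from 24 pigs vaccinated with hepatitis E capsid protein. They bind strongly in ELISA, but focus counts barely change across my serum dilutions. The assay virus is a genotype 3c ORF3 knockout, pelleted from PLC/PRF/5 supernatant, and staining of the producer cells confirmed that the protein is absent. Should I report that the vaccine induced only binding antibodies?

Best answer: People usually use the knockout directly, reasoning that no ORF3 means no envelope, but that fails with PLC/PRF/5 cells. They shed roughly wild-type amounts of the mutant inside membranes that block anti-capsid antibodies. Pelleting leaves those membranes on.

Strip it as you would wild type. Add 100 µL of 10% (w/v) sodium deoxycholate to 900 µL of clarified supernatant and leave it at 37°C for 2 hours. Recover the virus above a 50 kDa polyethersulfone filter (about 3,300 × g, 10 minutes). If medium processed alongside harms your cells, add buffer exchanges. Retitrate, then try 100 focus-forming units against fourfold serum dilutions for an hour at 37°C.

Start with known positive and negative sera on stripped and mock-treated virus. A dose response seen only after stripping points to shielding. Few sera and only one strain support this, so also look for an iodixanol density shift, from around 1.17 to 1.24 g/mL.

Then repeat your pigs. Their 50% titers will describe anti-capsid activity, without proving protection against circulating virus.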